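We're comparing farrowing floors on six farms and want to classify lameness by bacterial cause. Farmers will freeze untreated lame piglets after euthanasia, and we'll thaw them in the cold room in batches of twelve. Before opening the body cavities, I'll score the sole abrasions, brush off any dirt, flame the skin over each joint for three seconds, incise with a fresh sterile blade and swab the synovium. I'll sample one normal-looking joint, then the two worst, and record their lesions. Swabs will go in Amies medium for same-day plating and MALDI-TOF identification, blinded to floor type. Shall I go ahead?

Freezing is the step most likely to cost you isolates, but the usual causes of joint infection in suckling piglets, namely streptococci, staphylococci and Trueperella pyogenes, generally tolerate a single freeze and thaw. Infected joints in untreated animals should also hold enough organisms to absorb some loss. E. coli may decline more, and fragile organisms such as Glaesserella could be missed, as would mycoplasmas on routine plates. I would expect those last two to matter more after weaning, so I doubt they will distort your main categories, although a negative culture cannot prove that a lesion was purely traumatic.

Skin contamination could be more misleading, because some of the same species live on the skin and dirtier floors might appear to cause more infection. Your protection rests on one brief pass of a flame, so it is worth asking what you would be left with if that failed. The normal-looking joint would warn you, but a mixed plate from the diseased joint might still be unreadable. Nothing in the plan lets you predict how often this happens. It had to be tested, and the limited experimental evidence suggests that in thawed piglets a few seconds of flaming frequently leaves mixed flora, in something over half of samples. Organisms sheltered by hair and skin folds are a possible explanation.

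Wet each cleaned site with 70% alcohol first. Once it has dried and the alcohol supplies are clear of the burner, flame, incise and swab as you intended. The improvement is likely to be partial, so record the mixed-culture rate for diseased and control joints from the first batch onward. Be slow to blame any species that turns up about equally in both, and base your categories on good pure growth accompanied by lesions.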